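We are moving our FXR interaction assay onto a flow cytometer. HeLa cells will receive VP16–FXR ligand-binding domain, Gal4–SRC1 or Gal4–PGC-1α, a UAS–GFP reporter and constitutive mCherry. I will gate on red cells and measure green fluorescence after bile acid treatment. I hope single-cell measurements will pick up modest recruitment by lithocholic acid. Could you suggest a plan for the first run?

Put an RXRα expression plasmid in the mix, with no Gal4 or VP16 attached. A cytometer cannot detect a complex that fails to form. Gal4 anchors the coactivator to DNA, but FXR may need its dimer partner to engage that coactivator. Relying on endogenous RXR risks losing the lithocholic acid response with SRC1, and even a potent agonist's response with PGC-1α.

1. Prepare mixes with no added RXR and with several doses centered on the mass of your FXR plasmid. Equalize DNA with empty vector.
2. A day after transfection, give each mix vehicle, obeticholic acid or lithocholic acid, using 10 μM ligand. Collect cells the following day.
3. Divide median GFP/mCherry in treated cells by that in vehicle cells from the same mix. Look at the vehicle distributions too, since RXR may shift them.
4. Adopt the smallest dose that gives a clear, repeatable shift.
5. Confirm that the shift disappears when empty VP16 replaces FXR and RXR stays.

Support for this comes from limited luciferase work in HeLa, so let your own comparison settle whether you need it.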